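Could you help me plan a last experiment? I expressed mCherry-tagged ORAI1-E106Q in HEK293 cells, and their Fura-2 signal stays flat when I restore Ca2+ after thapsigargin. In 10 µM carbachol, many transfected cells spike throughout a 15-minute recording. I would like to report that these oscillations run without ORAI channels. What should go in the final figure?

Record carbachol responses in control, E106Q and zero-entry cells side by side in 2 mM Ca2+, using ORAI triple knockouts or 5 µM Gd3+ as the zero. Then give E106Q cells 5 µM Gd3+ too. If their spiking stops, residual entry was probably sustaining it. A flat add-back cannot establish complete block, because influx too small for Fura-2 to detect may still refill stores, although that influx is inferred rather than measured. E106Q can leave HEK293 cells oscillating yet largely silence HSG salivary cells, so your claim needs this direct comparison.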